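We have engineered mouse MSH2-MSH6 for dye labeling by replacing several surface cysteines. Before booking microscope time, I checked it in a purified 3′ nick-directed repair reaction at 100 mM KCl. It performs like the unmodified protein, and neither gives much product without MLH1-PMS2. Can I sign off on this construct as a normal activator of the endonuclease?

Please check a second salt concentration first. Your buffer could completely conceal weakened activation while repair remains dependent on MLH1-PMS2. Compare engineered and unmodified proteins at 100 and 140 mM KCl, including what the storage buffers contribute, in both repair and direct nicking assays. Keep the totals identical between assays. Subtract background, divide engineered by unmodified activity, and distrust the construct if that fraction falls as salt rises. The upper value is only a tentative guide from yeast, so reduce it if your unmodified protein loses activity. Confirm a passing construct in cells.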